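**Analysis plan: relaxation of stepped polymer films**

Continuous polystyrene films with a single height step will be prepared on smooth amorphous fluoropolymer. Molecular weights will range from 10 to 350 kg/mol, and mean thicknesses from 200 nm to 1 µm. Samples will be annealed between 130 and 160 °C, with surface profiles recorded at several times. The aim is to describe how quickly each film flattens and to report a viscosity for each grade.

The conventional analysis sets the slip length b to zero or a few tens of nanometres, which underestimates viscosity severalfold for long chains in thin films. Tens of nanometres describes only our shortest grades. Above roughly 100 kg/mol, b plateaus near 300–350 nm, a scale set by monomer size times entanglement length. We will not borrow dewetting values either, since they can be a hundredfold too high.

1. **Predict b.** For N equal to molecular weight divided by 104 g/mol, we will calculate b_ideal = aN[1 + (N/Ne)²] and b* = aNe/n, then combine them as 1/b = 1/b_ideal + 1/b*. Monomer size a = 0.3 nm, entanglement length Ne = 517 and adsorption parameter n = 0.45 will be kept as a set, because n was fitted with that Ne. Expected values are 30 nm at 10 kg/mol and 280 nm at 100 kg/mol.

2. **Schedule the scans.** No-slip annealing times will be divided by F ≈ 1 + 3b/h₀, with h₀ the base thickness plus half the step. For long chains, F is about 6 at 200 nm and remains 2 at 1 µm. Shallow steps make this estimate most accurate.

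3. **Calibrate.** Every sample will share the oven with an identical film on bare silicon. Fitting that film with b = 0 supplies v, surface tension over viscosity, and hence the reported viscosity. Fit quality alone cannot distinguish slip from a thinner melt.

4. **Fit b alone.** With v and measured thicknesses fixed, we will numerically solve ∂h/∂t = −(v/3) ∂/∂x[(h³ + 3bh²) ∂³h/∂x³].

5. **Validate.** Profiles must collapse against x/t^(1/4), and b must agree across thicknesses. The equation formally requires b much smaller than h, so we will allow for true values up to about 30% higher. Failed scaling beyond the initial transient will prompt consideration of a strong-slip model.

The constants apply to this polymer and coating at shear rates around 10⁻⁶–10⁻⁵ s⁻¹. Other surfaces or faster flows will need separate calibration.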